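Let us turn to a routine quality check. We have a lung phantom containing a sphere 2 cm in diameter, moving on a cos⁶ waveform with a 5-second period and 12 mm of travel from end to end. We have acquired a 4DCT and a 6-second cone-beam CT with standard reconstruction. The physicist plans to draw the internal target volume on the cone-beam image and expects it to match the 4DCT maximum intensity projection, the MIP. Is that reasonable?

Recall when a fast scan lets us down. If a target dwells at exhale and makes a long excursion, few projections see the rest of its path. The outline then collapses abruptly. For a sphere this size, amplitudes of 15 mm or more leave only about 1.2 times its static volume.

Now look at our travel. Twelve millimeters end to end is an amplitude of 6 mm, comfortably inside the range, up to 10 mm, where the envelope is preserved. The sphere does not even move its own diameter. So the physicist is right, and we proceed as planned.

Begin with the arithmetic. The static volume is πd³/6, which for a diameter of 2 cm gives 4.2 cc. Motion adds πd²A/2, and with A at 0.6 cm, that is another 3.8 cc. The MIP should approach 8 cc, and our cone-beam volume should be about the same as the MIP.

Next, glance at the settings. Metal artifact reduction can cause trouble at 10 mm amplitude, but we have standard reconstruction and less motion than that. Do we need repeat scans? We would if a breath outlasted the acquisition. Our 5-second cycle fits inside it, so one will do.

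Then draw the contours. Apply a threshold of −600 HU and tidy away artifacts by hand, keeping the lung window unchanged throughout. Register the two datasets on the phantom's stationary body, so that you do not conceal a real offset of the target. Compare the volumes and calculate the Dice overlap, looking for a value around 0.8. If they unexpectedly disagreed, a 60-second scan would give you an independent check. If they agree, record the cone-beam volume as drawn and sign off.

That conclusion applies to this sphere in regular motion. The evidence does not extend to patients, and with another target size you would scan a range of amplitudes first.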